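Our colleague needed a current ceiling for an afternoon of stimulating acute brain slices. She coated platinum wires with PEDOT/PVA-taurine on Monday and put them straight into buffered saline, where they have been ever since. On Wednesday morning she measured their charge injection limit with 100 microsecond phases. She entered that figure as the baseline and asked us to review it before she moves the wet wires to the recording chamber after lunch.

Rejecting her baseline would throw away a valid measurement. These coatings are expected to lose some charge injection limit when they are dried and sterilised with ethylene oxide, so a value taken before that processing needs replacing. Her wires have stayed in saline and will go directly into the chamber, which means she measured them in the condition in which they will be used. The entry is approved. She should stimulate below that limit and, as usual, check polarisation at her working pulse width once the wires touch tissue.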